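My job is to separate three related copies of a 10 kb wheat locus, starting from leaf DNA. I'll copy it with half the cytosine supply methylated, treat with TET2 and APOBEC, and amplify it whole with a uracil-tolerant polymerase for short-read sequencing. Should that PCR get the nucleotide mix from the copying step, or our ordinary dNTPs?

Ordinary dNTPs would be cheaper, since the marking is finished by then. But I'd be asking for end-to-end copies of a long molecule whose composition I have just changed considerably. Such molecules can hold their information perfectly well and still resist routine amplification. Nobody knows why.

Here the altered molecule is my converted wheat DNA. An empty lane would probably send me off redesigning primers, or blaming leaf contaminants, when the templates were usable.

With converted human DNA of this length, keeping 5-methyl-dCTP in the second PCR can turn failure into efficient amplification. It pairs with G, so the marks survive. That evidence comes from one region, so for wheat I have a suspicion to test.

I'll start with the copying mix: 100 µM each of dCTP and 5-methyl-dCTP, and 200 µM of each other nucleotide. Beside it goes a tube with ordinary dNTPs. I'll sample both between 15 and 30 cycles, and if the methylated mix gives the better 10 kb band, I'll use it at the fewest cycles that supply enough DNA.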